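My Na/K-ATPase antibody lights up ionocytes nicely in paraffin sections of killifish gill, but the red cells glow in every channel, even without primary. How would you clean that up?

That is autofluorescence from the red cells, made worse by aldehyde fixation, and I'd quench it with Sudan Black B. After the secondary antibody and washes, apply filtered 0.1% Sudan Black in 70% ethanol for 10 to 20 minutes. Rinse well in PBS without detergent, which strips the dye, and use an aqueous mountant. It adds some far-red background, so a bright 488 or 555 secondary is a good partner.

If too much glow remains, try 10 mM copper sulphate in 50 mM ammonium acetate, pH 5, for 10 to 30 minutes after staining, though it can dim your signal. Vector's TrueVIEW is a good commercial alternative for red cells. Compare treatments on adjacent sections at the same exposure, each with a no-primary control.

For future fish, perfuse with heparinised saline through the bulbus until the gills pale, limit fixation to overnight in fresh, cold 4% paraformaldehyde, and avoid glutaraldehyde. For stubborn existing blocks, switch to peroxidase and DAB, blocking first with 3% hydrogen peroxide for 10 minutes so the red cells don't turn brown.

If you only need ionocyte counts, capture an unused channel too and use it to mask the red cells, since only they will be bright in both.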